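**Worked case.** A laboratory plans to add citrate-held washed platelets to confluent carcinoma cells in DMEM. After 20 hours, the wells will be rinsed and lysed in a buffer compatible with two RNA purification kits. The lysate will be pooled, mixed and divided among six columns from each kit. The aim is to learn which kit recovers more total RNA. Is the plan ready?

Uneven cell numbers between wells might seem a threat, but pooling removes that difference.

The transfer of an easily activated material from protective buffer into permissive medium is more interesting, since it may react before finding its target. DMEM's calcium can blunt platelet-induced vimentin expression, probably in this way. When responsiveness is being measured, the answer is to titrate EGTA just before the platelets, starting near 2 mM and remembering that over 3 mM can nearly abolish induction.

To mislead, however, the loss must affect the quantity being compared. It may well occur in these wells, but both kits receive the same lysate, however strongly the cells responded. The plan is ready. Use ordinary DMEM without EGTA, load equal lysate volumes within column capacity, elute in equal volumes, and compare the yields.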